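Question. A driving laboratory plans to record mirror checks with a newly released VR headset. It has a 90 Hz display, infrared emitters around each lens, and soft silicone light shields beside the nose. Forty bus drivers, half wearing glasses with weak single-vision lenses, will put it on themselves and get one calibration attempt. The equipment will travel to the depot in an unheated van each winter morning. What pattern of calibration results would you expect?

Model answer. Distortion by strong or progressive lenses is the obvious concern, but these drivers have neither.

More telling is that a flexible part sits beside the instrument's light source, in a space that some users will crowd with a rigid object. Such a part can be bent across the light path. Because a sensor and its user rely on different paths, the sensor may be blinded while the user notices nothing, and a fault of fitting gets recorded as a property of the person.

Here the frames could press the shields over the emitters, and optics chilled in the van could mist near a warm face. I would therefore expect failures to cluster among glasses wearers, especially early in the day. One attempt each would probably overstate how many drivers are untrackable. For a new headset this is only a suspicion, to be checked by looking at where the shields lie after a fitting, moving them clear and recalibrating.

The precedent is the Vive Pro Eye, where glasses tend to fold the rubber flaps against the lenses and cover the illuminators, sometimes with the view still clear. That and fog probably explain many failures, since wearers generally calibrate once both are dealt with. The laboratory should warm its headset until both sets of lenses stay clear when worn and, if the shields do ride up, fold them down at every fitting. Any failure calls for removal, inspection and another attempt. Accuracy should then be validated at the mirror positions, because on the Vive even well-fitted glasses give less accurate and less precise data.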